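A hasty reader sees that a "transfer-deficient" ATG2A protein cannot replace the normal one, and decides that cells need its lipid transfer. But ATG2A also tethers membranes to each other, and such mutants can be poor tethers. Either defect might explain the failure.

Similarly, an alanine mutant of the enzyme phospholipase D1 seems to prove that its response depends on phosphorylation at that position. Yet the mutant reportedly lacks resting activity as well, for an unknown reason. The common pattern is an uncounted second defect.

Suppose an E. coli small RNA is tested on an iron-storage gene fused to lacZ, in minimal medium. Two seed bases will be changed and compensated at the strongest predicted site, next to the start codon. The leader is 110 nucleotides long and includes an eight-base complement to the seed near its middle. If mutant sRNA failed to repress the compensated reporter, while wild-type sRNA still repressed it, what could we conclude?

Start by spotting the component with two possible roles, because changing such a component can cancel both.

| ATG2A | sRNA test |
|---|---|
| Mutated residues | Changed seed bases |
| Transfer, lost deliberately | Start-codon duplex |
| Tethering, lost unnoticed | Mid-leader duplex |
| Transfer overcredited | Real pairing rejected |

The last row differs because the sRNA test depends on a repair, which must cover every necessary contact. Measuring the second defect would not be enough.

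We could not yet conclude anything against pairing. When the same seed bases use two sites, this result can occur even though the top site is real. Look for all complements to the 10–15 nucleotides surrounding the mutation, counting wobble pairs. Compensate each site separately, then both, making four changes in the combined reporter. Assay with empty vector and both sRNAs. A switch confined to the combined reporter means that both sites contribute, and should be checked by gel shifts on that RNA.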